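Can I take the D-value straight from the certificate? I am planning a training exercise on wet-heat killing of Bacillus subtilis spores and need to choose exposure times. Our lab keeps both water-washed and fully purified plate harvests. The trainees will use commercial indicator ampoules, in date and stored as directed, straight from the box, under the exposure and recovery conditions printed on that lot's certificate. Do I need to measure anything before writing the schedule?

Match the lot number to the certificate, and use its D-value, the time for a tenfold kill.

Borrowing a kill time goes wrong when spore cleanup differs. In dense aqueous suspension at 90–93 °C, crude plate-grown B. subtilis spores die more slowly than purified spores from the same harvest. Your trainees, however, will use the very preparation that was certified, as supplied and under the certified conditions. Nothing is being transferred between purities, and your homemade stocks play no part. Write the schedule from the certified value.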